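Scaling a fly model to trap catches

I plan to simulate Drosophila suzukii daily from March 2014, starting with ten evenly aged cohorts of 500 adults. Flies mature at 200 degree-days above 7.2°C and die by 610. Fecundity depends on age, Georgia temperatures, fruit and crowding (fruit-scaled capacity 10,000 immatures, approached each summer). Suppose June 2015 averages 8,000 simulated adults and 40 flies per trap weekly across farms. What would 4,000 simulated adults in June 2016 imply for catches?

It would imply about 20 flies per trap per week, averaged across the same farms. Your June 2015 calibration is 40 catches for 8,000 simulated adults, or one weekly catch per 200 adults, and 4,000 divided by 200 is 20.

The number you might worry about is the arbitrary starting population of 5,000 adults. If it still influenced June 2015 more than June 2016, part of the decline would be an artefact of starting the model, and that would be built into your conversion. For this to happen, the population would have to retain a memory of its initial size for fifteen months.

That is unlikely here. At a mean temperature of 25°C, flies accumulate about 18 degree-days daily, so they mature in roughly 11 days and die within about five weeks. Even allowing for cooler months, the founders are gone by early summer 2014, and many generations pass before your calibration. More importantly, the population approaches its crowding limit each summer. A larger start reaches that limit sooner and a smaller one later, but both end up at much the same level. By the two Junes you are comparing, abundance reflects the weather, fruit and crowding rules.

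The capacity of 10,000 does not need to match a real farm either. It sets the scale of the simulation, so doubling it would roughly double both June totals and halve the conversion factor, leaving the predicted catch unchanged. Comparing June with June also keeps seasonal differences in trap attractiveness small, provided you use the same traps and bait.

The model therefore predicts a halving of the mean weekly catch, from 40 to about 20, with individual farms and weeks scattered around that figure. You can compare that directly with the June 2016 trap records.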